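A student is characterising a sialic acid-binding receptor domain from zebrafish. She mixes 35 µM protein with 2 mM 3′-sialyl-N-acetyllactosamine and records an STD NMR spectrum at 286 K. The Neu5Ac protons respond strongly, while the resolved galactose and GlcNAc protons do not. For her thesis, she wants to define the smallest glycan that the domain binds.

**1. Can she conclude that Neu5Ac is enough?**

She cannot, because hydroxyl contacts are not directly detected and other contacts may involve overlapped protons. Galactose can be silent even at its linkage proton while providing roughly a third of the interface. The frequency of such cases is unknown.

**2. What should she measure next?**

She should compare the parent, its α2,6 isomer and 2-O-methyl-α-Neu5Ac under her existing conditions. Three positives show that Neu5Ac suffices. A positive for the parent alone implicates galactose and its linkage. If just the isomer fails, a clash is likely, and if just the glycoside fails, linkage-tolerant contacts are likely. Affinity measurements or a structure can check her interpretation.

**3. How could removing a small contact erase the signal?**

With ligand in excess, occupancy is [L]/([L] + Kd). Suppose Kd is 4 mM. Losing 1.4 kcal/mol raises it to about 40 mM, reducing occupancy at 2 mM from 33% to 5%. She should therefore word any negative as "no detectable binding at 2 mM".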